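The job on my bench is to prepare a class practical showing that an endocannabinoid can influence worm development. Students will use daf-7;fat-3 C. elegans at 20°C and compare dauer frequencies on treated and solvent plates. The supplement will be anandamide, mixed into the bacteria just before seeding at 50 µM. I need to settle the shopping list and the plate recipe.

A dauer count after feeding reflects both what a lipid can do and whether it works in the form supplied. That matters when the supplement is free arachidonic acid, which shows no rescue in this strain at 50 µM even though methyl arachidonate reduces arrest. For a practical on the fatty acid, I would buy the ester.

Our compound, however, is anandamide. Although it is derived from arachidonate, it reduces daf-7;fat-3 dauers as it comes, at this dose and mixed into the food in this way. I have no reason to look for another form.

For a 10 mL plate, I need 0.5 µmol in the bacteria, with an equal volume of solvent for each control. Cholesterol stays at 13 µM, since a tenfold excess would partly rescue the controls. Each plate gets 80–100 L1 larvae, and the class will score them 72 hours later, alongside a positive control containing 90 nM Δ7-dafachronic acid. I will order ordinary anandamide and prepare the practical as planned.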